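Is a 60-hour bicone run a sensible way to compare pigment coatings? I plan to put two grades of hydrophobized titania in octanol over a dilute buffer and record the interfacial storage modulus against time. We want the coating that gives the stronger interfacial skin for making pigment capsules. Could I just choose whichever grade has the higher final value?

That could select whichever grade sinks faster. Hydrophobized silica in octanol over buffer is known to settle, and its modulus can keep increasing for days, probably because the bicone feels the deposit. Your titania is also a dense solid in an upper oil that absorbs water, so check it before ranking anything.

Stand each grade for 60 hours in three ways: in dry oil, in buffer-saturated oil, and in dry oil over buffer. Copy the rheometer cup's material and oil depth, as a plastic tube may give false reassurance. Follow the supernatant concentration along with haze and deposit, and note when any of them first changes.

If both grades stay dispersed in all three conditions, presaturate your liquids and compare the moduli in the normal way.

If either settles, begin with the most stable condition and compare the grades at the same interface age, finishing amplitude sweeps before the earlier onset. Then look for adsorption separately, for example as a lower pendant drop tension than a particle-free blank gives. Rank skin strength from those early readings only for grades with evidence of adsorption.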